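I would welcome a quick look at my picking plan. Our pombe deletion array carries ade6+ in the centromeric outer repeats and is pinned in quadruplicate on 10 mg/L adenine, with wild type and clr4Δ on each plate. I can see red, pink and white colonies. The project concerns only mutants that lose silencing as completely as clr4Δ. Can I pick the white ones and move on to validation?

Yes, pick the strains whose replicates are as white as clr4Δ. Colour becomes a poor guide when you want partial defects, because the pink class contains few known silencing genes. In that case you would shortlist strong and intermediate growers on plates lacking adenine. You want only complete loss, and for such strong defects colour performs about as well as growth, so another round of pinning would add little. Go ahead with your existing plates, confirm each deletion by PCR, and measure native centromeric transcripts by RT-qPCR beside both controls.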